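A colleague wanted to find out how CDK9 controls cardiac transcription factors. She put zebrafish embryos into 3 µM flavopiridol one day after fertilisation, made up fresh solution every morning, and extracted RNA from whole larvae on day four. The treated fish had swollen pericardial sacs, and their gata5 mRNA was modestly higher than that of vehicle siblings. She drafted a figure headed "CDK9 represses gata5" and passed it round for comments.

The heading assumes that the day-four RNA reflects low CDK9 activity, which fresh drug does not guarantee. By this age, phosphorylation of its target, polymerase II Ser2, can be back to normal, with Cdk9 protein raised and gata4 switched from reduced to elevated. Her gata5 increase could likewise be compensatory. The swelling settles nothing, because heart defects can outlast inhibition.

The most valuable addition is an early sample. She should collect RNA and protein from both groups about three hours after dosing, then daily through harvest, and blot for phospho-Ser2, total polymerase II, Cdk9 and a loading control. At each age, she should divide normalised phospho-Ser2 in treated fish by the vehicle value. The earliest RNA with a ratio clearly below one gives the direction of regulation. A climb towards one suggests adaptation, but a later RNA reversal may be rebound even without it.

A knockdown with measured protein loss would then test whether CDK9 is responsible. Meanwhile, the heading should read "gata5 is elevated after prolonged flavopiridol exposure", with a note that kinase activity may have recovered.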